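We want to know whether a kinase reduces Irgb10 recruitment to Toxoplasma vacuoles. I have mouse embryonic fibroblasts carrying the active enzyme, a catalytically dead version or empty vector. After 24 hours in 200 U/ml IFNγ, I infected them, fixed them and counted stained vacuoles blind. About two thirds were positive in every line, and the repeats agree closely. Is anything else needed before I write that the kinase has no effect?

Titrate the IFNγ down to where recruitment is only just reliably detectable, and repeat the comparison there. Strong induction may supply more Irgb10 than the kinase can handle, so the informative dose could be several hundredfold below yours. You also need to measure brightness, because a badly depleted vacuole still counts as stained. Blinding and repetition solve neither problem, and two thirds positive may already be your plateau.

1. Treat vector cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Measure Irgb10 abundance and loading.
2. Pick doses on the rising part of the loading curve, including the lowest dependable one. Retain 200 U/ml for comparison.
3. Run all three lines at each dose, confirming that they express similar amounts of Irgb10.
4. Select 20–40 vacuoles per condition per experiment by phase contrast. Measure background-subtracted intensity at one fixed, unsaturated exposure, and plot the distributions beside your percentages.
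5. Calculate 1 − (mean active intensity / mean control intensity) for each dose and experiment, with confidence intervals across experiments.
6. Test Irgb10 phosphorylation directly, for instance with a phosphospecific antibody validated in cells lacking Irgb10. Modification can show even where loading looks normal. If you have a known partial inhibitor, check that your assay detects it.

A reduction that needs catalytic activity and shrinks as IFNγ rises would indicate that your original conditions masked it. Unchanged intensity throughout the responsive range would be a convincing negative.

The evidence for this masking is narrow, and target excess is an unproven explanation, so let your own curve set the doses. For now, write that the positive fraction was unchanged at 200 U/ml and that an effect on loading remains unresolved.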